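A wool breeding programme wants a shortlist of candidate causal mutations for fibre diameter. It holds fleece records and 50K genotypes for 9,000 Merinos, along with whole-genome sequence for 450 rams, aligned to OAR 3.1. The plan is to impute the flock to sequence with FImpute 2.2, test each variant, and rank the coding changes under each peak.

Most people would first impute everything that passes quality filters. But consider where an imputed genotype comes from. Array markers identify a matching reference haplotype, whose alleles are then copied. In a window with M markers and V sequence variants, each marker must therefore account for roughly V/M variants. Duplications, misassembly or extreme polymorphism can raise V while lowering M, until different haplotypes look identical on the array. FImpute may then copy wrong alleles or abort the entire chromosome.

The procedure follows from this.

1. Count V and M in non-overlapping 1-Mb windows beforehand. Flag low M, especially with high V, against chromosome medians, since no threshold is validated.
2. Delete chromosome 10 at 70–74 Mb from reference, targets and map, then renumber the markers. Evidence for this blocker is limited, so check your own counts.
3. If another chromosome aborts, drop its most extreme block. Otherwise retain the flags.
4. Cross-validate in five folds, withholding sequenced Merinos and masking them to array density.

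Distrust candidates wherever true and imputed genotypes correlate below about 0.7, and list deleted intervals as untested.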